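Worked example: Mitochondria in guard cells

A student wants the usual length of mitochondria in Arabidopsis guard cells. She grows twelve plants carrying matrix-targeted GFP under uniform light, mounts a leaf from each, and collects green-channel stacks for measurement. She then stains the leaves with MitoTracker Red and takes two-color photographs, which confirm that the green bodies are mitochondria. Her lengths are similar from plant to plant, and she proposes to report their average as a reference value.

Whether a length can serve as a reference depends on the state of the tissue when it was imaged. Arabidopsis mitochondria exposed to MitoTracker Red can appear larger and more elongated than those marked only by a fluorescent protein. Consistency among stained plants does not exclude this effect. Nor does measuring GFP in stained cells, because any real elongation would show in both channels.

Here, however, the measurement stacks were recorded before the dye was applied. They are images of unstained reporter tissue, and later staining cannot alter them. The two-color photographs served only to identify the organelles. The student's proposal is therefore sound, and she needs neither a dye correction nor a mock-stained group.

She should apply one segmentation procedure to all the original stacks, find the median length for each plant, and average the twelve medians. The 95% confidence interval is that mean ± 2.20 × s / √12, where s is the standard deviation of the medians. Her report should specify the cell type, reporter and lighting.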